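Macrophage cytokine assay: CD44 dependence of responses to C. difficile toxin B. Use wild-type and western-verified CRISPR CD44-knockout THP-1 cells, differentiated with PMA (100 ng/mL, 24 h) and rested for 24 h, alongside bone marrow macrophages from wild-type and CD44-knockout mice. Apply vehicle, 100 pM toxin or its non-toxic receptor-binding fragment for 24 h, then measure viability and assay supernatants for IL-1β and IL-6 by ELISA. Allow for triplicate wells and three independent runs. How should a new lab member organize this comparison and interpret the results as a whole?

Both knockouts lack CD44 permanently, and toxin B has other receptors, including CSPG4 and Frizzled proteins, whose expression could in principle shift. To mimic CD44 dependence, however, another receptor would have to fall substantially in both an edited human line and primary mouse cells. Nothing here suggests that, and a compensatory rise would tend to hide a difference. Agreement between the two systems can reasonably be attributed to CD44 loss.

Plate both genotypes at equal density, and run vehicle, toxin and fragment side by side in each system. Measure viability in the wells that supply the supernatants, and keep matched samples on the same ELISA plate. Average the triplicates to give one value per run, so that n is three, using different mice for each marrow preparation. Compare each treatment with its own vehicle, since PMA raises baseline cytokines, and test the genotype-by-treatment interaction separately for each species.

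Lower toxin-induced IL-1β and IL-6 in both knockouts, with comparable viability, means that CD44 contributes to the cytokine response. Better knockout survival alongside lower IL-1β suggests that it also contributes to toxin-induced death. Equal responses mean that CD44 is dispensable at this dose and time. If the fragment also induces cytokines in a CD44-dependent way, the toxin's enzymatic activity is unnecessary for that response, whereas a response to whole toxin alone points to activities beyond binding. Give the most weight to patterns shared by both systems.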